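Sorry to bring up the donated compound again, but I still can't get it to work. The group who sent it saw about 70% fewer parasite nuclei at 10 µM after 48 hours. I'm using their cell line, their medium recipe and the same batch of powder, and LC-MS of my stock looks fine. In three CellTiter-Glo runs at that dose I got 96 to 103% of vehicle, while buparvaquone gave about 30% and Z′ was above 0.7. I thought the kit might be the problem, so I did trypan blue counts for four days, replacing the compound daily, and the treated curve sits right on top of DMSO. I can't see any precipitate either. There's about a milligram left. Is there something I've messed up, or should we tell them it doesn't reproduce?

I doubt you've messed anything up, but don't tell them it doesn't reproduce yet. They counted parasite nuclei, whereas both your assays measure the host cells. A depleted schizont may still keep its host dividing, so both results could be right.

1. Ask for their staining and scoring protocol, including seeding density and whether the 70% meant nuclei per schizont.
2. Repeat their exact experiment, 10 µM for 48 hours, alongside DMSO and buparvaquone. A 1 mL culture needs only 5 µg at a molecular weight of 500, so you have plenty.
3. Use their stain, or Giemsa or DAPI on cytospins, and count parasite nuclei in at least 100 cells per condition on coded slides. Record the percentage of cells infected too, and do three independent runs.

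If the counts fall, you've reproduced their finding and learned that host growth tolerates it for at least four days. Follow that with 7 to 10 days of treatment, splitting and redosing, to see whether parasite-free cells appear and growth eventually slows.

If the counts don't fall but buparvaquone works, swap coded slides with them to separate a scoring difference from a biological one, then try their working stock and serum. Should that also be negative, it's fair to tell them it doesn't reproduce in your hands.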